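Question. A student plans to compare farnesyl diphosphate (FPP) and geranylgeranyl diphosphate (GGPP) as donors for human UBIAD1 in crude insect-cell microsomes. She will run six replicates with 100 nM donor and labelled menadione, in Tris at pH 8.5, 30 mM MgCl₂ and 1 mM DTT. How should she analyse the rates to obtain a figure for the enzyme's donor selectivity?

Model answer. The figure would come from one set of conditions but be attributed to the enzyme itself. That works only if the conditions scale both rates equally. Where a background factor interacts with the factor being compared, holding it constant hides the interaction, and no statistical treatment can recover it.

Here the background factor is magnesium. In these microsomes it can stimulate the FPP reaction, like that of geranyl diphosphate, up to 30 mM, while MK-4 formation from GGPP is highest with none added. Her FPP-to-GGPP ratio would then have both a raised numerator and a lowered denominator.

The analysis therefore needs a wider design. As this reversal is not found consistently across laboratories and preparations, she should check her pH optimum and measure both donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂. She should plot the curves separately and test for an interaction between donor and magnesium. Finally, she should report the ratio in a shared buffer and at the individual optima, each with its confidence interval and magnesium concentrations.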